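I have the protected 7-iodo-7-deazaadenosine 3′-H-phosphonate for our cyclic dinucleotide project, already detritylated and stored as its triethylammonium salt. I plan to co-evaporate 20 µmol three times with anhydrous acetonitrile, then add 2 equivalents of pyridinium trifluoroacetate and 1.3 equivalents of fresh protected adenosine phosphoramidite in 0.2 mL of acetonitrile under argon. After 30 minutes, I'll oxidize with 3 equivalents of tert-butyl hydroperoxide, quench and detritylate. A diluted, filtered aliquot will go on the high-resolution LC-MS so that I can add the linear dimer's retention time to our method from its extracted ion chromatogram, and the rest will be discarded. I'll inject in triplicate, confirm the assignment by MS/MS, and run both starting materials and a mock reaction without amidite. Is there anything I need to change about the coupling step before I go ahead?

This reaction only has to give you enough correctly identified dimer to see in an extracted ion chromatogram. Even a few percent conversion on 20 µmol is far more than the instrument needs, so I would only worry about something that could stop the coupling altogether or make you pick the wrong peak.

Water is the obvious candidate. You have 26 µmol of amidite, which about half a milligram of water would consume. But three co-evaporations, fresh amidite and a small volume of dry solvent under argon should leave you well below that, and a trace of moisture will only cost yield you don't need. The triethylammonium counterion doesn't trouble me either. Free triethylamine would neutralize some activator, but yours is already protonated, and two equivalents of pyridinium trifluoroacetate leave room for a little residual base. But will the salt dissolve? Your amounts give 0.1 M only if it all goes into solution, and a nucleotide salt in acetonitrile may fall well short of that. Coupling could then be poor however much activator is present. If you were carrying material into cyclization, that would be worth fixing first. Here you are discarding everything except an aliquot, and even 1% conversion gives 200 nmol of dimer, while an injection needs only picomoles. A low yield will not appreciably shift its retention time.

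The dimer that does form should survive, because the hydroperoxide oxidizes the phosphite triester much faster than the H-phosphonate, and the aryl iodide should tolerate the workup. Accurate mass, MS/MS and your control injections should then distinguish it from leftover monomers and their byproducts. Two neighbouring peaks with matching spectra would be normal, since the new phosphate triester is a stereocentre.

Go ahead with the coupling as written.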